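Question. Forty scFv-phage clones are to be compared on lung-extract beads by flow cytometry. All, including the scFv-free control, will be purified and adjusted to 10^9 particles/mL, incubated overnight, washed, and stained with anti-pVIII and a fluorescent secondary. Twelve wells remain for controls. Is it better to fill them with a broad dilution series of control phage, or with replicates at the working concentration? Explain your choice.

Model answer. A stain common to all particles also reveals those that adhere by chance, so concentrated samples can pass for specific ones. With untitred supernatants, this lets high producers mimic binders. It is then worth running a dilution series and trying anti-pVIII before the wash, when free phage probably absorb the excess antibody.

That error requires concentration to vary between samples. Here every well receives the same number of particles, so no clone gains from its yield, and a series would mostly describe concentrations that nobody is using.

The replicates are the better choice. Run all twelve at 10^9/mL, wash before staining as planned, and judge the clones against their mean and spread.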